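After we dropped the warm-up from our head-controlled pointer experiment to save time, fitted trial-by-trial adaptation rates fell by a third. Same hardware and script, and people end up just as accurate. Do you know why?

My best bet is that people adapt just as before, but your fit now includes the initial learning that used to happen during the warm-up.

While people learn the head-to-pointer mapping, their errors are large and shrink gradually. These trials dominate a regression of error change on previous error and pull the rate down, while final accuracy is unaffected.

- Plot signed error by trial for both versions, looking for an initial approach in the new data.

- Drop a warm-up's worth of trials from the new data and refit, comparing at the same amount of practice. If you recorded the old warm-ups, also add those back. The gap should close both ways.

- If it persists, the warm-up may have taught something extra, such as a stable posture. Randomizing a few new participants to each version would test that.

You needn't restore the warm-up if enough settled trials remain. Assuming the trials are unperturbed, fit only each person's steady state in both versions. Expand a window backward from the last ten trials, keep the one whose robust mean error has the narrowest confidence interval, and check that it is flat and near zero. Treat the rate as an index, since random scatter alone gives about 1.

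If you use a state-space model, allow a free starting error and separate planning and execution noise. Early learning can drive its rate too, so refit it on the settled trials.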